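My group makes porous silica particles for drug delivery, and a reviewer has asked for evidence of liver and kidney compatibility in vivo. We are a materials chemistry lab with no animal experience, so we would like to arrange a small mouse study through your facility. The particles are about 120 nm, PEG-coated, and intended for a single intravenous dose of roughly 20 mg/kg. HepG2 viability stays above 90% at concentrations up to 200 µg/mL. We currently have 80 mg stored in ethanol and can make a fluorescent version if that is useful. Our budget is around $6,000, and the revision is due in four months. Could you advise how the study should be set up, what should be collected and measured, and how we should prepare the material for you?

I'd run a single-dose study in 30 mice, comparing vehicle, 20 mg/kg and a higher dose such as 40 mg/kg, with five per group collected on days 2 and 14. That covers acute injury and recovery. Use eight-week-old BALB/c or CD-1 mice, dosed slowly by tail vein at 5 mL/kg. Pilot the doses in two or three extra mice, since aggregated silica can lodge in the lungs.

Start the animal ethics application now, as approval can take one to two months. Allow three weeks for acclimation and the study, then a month for pathology. Your budget is plausible, but get quotes, and drop the higher dose if necessary.

Record body weights and clinical signs throughout. At termination, collect serum for ALT, AST, alkaline phosphatase, bilirubin, albumin, urea and creatinine. Weigh the liver, kidneys and spleen, and fix them with the lungs in formalin for H&E, read blind by a pathologist. Include spleen and lung because particles collect there too.

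Dosing 25 g mice takes about 15 mg, so your 80 mg covers the pilot and losses. Remove the ethanol with at least three washes in sterile, endotoxin-free water, without drying the particles, and determine concentration by drying a separate aliquot. If you used CTAB, confirm its removal, since residual surfactant is toxic. Resuspend on dosing day at 4 and 8 mg/mL in sterile saline, as porous silica degrades in water. Rehearse this and check size by DLS, switching to 5% glucose if it aggregates. Work aseptically, because sterile filters can retain much of your material, and test endotoxin with a spike recovery control.

Skip the fluorescent version unless the reviewer requested biodistribution. Freeze a piece of each organ instead, so you can measure silicon by ICP-OES later.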